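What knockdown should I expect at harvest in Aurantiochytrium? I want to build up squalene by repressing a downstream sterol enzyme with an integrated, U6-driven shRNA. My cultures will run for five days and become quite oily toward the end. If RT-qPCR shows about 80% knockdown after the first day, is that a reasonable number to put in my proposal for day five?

You might still have 80%, but that sample cannot tell you. In the related microbe Schizochytrium, integrated Pol III hairpins can lose effectiveness as the culture gets older. This seems to rest on a single reporter hairpin, with no established size for the loss, so treat it as a risk for your organism and enzyme.

The useful step is to collect RNA on days one, three and five from three independent transformants. Grow a no-shRNA control alongside, harvest it on the same days, and use a reference gene that stays level as oil builds up. If knockdown moves, day five supplies your number.

If it drops enough to hurt, test the same hairpin with and without Schizosaccharomyces pombe RNA-dependent RNA polymerase, tracking growth and squalene titer. That enzyme can improve late reporter knockdown in Schizochytrium by around 20%. Don't subtract that from your reading, since the gain need not equal the loss.

For the proposal, give scenarios from no loss to substantial loss, and commit to measuring on day five.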